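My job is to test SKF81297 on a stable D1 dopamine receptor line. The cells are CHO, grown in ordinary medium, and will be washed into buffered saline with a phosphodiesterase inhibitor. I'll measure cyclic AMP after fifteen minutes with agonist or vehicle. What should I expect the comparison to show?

Most people would fear breakdown of cyclic AMP, but the inhibitor covers that. I pause instead at calling a sample unstimulated merely because I added nothing. If it supplies the input itself, my treatment will look too weak. A protein given two neighbouring cysteines for chemical locking can behave as locked beforehand, probably because they bond unaided.

The equivalent here requires a source of ligand. PC12-derived cells have one: given D1, they sprout neurites spontaneously, apparently on their own dopamine, and so need an antagonist during growth and reserpine during the assay. But CHO cells are ovary cells that don't manufacture and store dopamine, and saline supplies none.

I expect a clear rise over vehicle. I'll culture as usual, stimulate for fifteen minutes and subtract the ordinary vehicle reading.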